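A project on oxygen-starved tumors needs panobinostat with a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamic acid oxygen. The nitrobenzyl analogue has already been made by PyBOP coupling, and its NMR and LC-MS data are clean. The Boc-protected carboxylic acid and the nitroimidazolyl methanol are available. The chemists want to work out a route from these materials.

The target needs two bonds to hydroxylamine, so two orders are possible. Attaching the mask first guarantees oxygen linkage, but passes through O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which is unstable. The nitrobenzyl precedent therefore does not transfer.

It follows that acylation comes first. Treat the protected acid with carbonyldiimidazole, then hydroxylamine hydrochloride. With the other nucleophilic nitrogens blocked, subsequent alkylation favors oxygen. Deprotonate with NaH in DMF at −5 °C, add the chloride made from the alcohol, and stir for 18 hours at room temperature. Expect about 70–85% before deprotection. NaH/DMF can run away, so work small and never heat it.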